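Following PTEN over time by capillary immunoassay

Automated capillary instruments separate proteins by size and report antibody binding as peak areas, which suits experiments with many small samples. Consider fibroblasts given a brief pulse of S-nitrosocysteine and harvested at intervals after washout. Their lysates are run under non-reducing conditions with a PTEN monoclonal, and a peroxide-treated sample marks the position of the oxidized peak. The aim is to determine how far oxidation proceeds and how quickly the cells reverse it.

A peak area counts only protein that the antibody binds. PTEN oxidized by S-nitrosocysteine may bind poorly, so the reduced peak shrinks without another growing. Expressing the oxidized peak as a percentage of both can then flatten the entire time course.

Follow the reduced peak instead. Clear any excess alkylator and divide each lysate, including the pre-pulse sample, among vehicle, 20 mM ascorbate and 20 mM DTT. After 30 minutes in darkness at 25°C, quench with non-reducing buffer containing 100 mM maleimide, having checked instrument compatibility. Normalize reduced peak areas to total protein, never to combined PTEN peaks. Using the vehicle values, R, plot percent loss as 100 × (1 − R_time/R_pre-pulse).

The DTT values should remain steady throughout, which separates reversible oxidation from degradation followed by new synthesis. Restoration by DTT alone favors a disulfide, provided the ascorbate works on a known S-nitrosothiol.

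Poor detection is known from conventional blots with a single monoclonal. Test for it in your assay by asking whether the combined peaks fall short of the DTT-treated signal.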